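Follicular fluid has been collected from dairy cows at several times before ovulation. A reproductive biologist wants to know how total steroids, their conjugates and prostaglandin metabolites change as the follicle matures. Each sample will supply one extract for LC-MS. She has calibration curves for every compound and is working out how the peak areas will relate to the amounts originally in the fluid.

Follicular fluid is rich in plasma proteins, including albumin, which binds many of these compounds. That protein must be precipitated to protect the column.

Suppose a fraction b of an analyte is bound, and a fraction t of that stays with the pellet. For amount N, transferred supernatant fraction f, extraction efficiency e and detector response k:

Area = k × N × (1 − bt) × f × e.

Improving the extraction only raises e and cannot retrieve anything from the pellet. We must therefore shrink bt beforehand. Phosphoric acid is the intuitive choice, yet it can worsen overall recovery. Cutting up the binding proteins should release their cargo.

Accordingly, add internal standards, then digest with 0.4 mg/mL proteinase K and 5 mM CaCl2 at 37 °C for 15 minutes, without acid. Per volume of fluid, add half a volume of 0.1 M ZnSO4 and one of cold methanol, and centrifuge. To keep e high, dilute to 25% methanol before HLB extraction.

This mechanism is probable, and the benefit in follicular fluid needs confirming. Compare raw endogenous areas across digestion times, including an undigested control, and look for a rise to a plateau.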